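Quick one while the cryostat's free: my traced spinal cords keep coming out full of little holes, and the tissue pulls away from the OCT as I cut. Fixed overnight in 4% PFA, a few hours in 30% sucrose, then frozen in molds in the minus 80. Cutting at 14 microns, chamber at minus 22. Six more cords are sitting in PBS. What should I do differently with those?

The holes are most likely ice crystal damage from too little sucrose followed by slow freezing. Move the six cords into 15% sucrose in PBS at 4°C overnight, then 30% until they sink, usually one to two days. Use at least ten tissue volumes, and keep them dark if the tracer is fluorescent.

The separation usually comes from a film of sucrose solution between tissue and OCT. Cut the cords into 5 to 10 mm pieces, soak them in equal parts 30% sucrose and OCT for an hour or two, and blot gently. Let them sit in pure OCT for 30 minutes, then transfer to fresh OCT in the mold and chase away any bubbles.

Freeze quickly by holding the mold in isopentane chilled on dry ice, without letting it flood the top, until the block turns white. A dry ice and ethanol slurry also works if you keep the ethanol off the OCT, and powdered dry ice will do for something this small. Store the blocks tightly wrapped at minus 80.

Give each block 30 minutes in the cryostat before cutting, and use a fresh blade. Your 14 microns is fine. I'd start at minus 20 and warm to minus 18 if sections crack or still separate. Collect on charged slides and dry them for 30 to 60 minutes so they stay on during staining.

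Take one piece through first while the rest wait in sucrose, and check a section straight away. Rounded holes throughout still point to freezing, while parallel cracks suggest a cold block or loose blade. If the tissue looks good but keeps pulling away, peel off any remaining dura on the others, or cut 30 to 40 micron floating sections. Refreezing won't repair the old blocks, so I'd give up today's slot and start the sucrose.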